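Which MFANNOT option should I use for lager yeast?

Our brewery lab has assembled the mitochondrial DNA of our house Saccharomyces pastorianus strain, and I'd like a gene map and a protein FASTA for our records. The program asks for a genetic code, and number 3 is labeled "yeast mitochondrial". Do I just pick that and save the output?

Pick `-g 4` for the map, then make the FASTA yourself with code 3. Given code 3, MFANNOT counts AUA as a start codon, and the AT-rich DNA flanking your genes contains plenty of them. Many 5′ ends get pushed upstream, with no internal stops to warn you. Code 4 avoids this and has the same stop codons. Its translations misread CUN and AUA for Saccharomyces, though, so throw those away, join the annotated exons and translate them under code 3. Make sure each core gene starts at the conserved AUG.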